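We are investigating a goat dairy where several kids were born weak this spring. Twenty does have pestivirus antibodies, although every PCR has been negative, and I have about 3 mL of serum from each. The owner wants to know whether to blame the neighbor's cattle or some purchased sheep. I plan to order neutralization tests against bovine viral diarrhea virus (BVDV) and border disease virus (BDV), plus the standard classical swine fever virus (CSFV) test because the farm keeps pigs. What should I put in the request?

Above all, specify both CSFV genotypes 1 and 2 in the first round. The standard test often uses only genotype 1. In sheep, antibodies to a CSFV-related ovine pestivirus can neutralize genotype 2 tens of times better than genotype 1, with BDV falling in between. If your goats respond similarly, your order could yield a convincing but wrong BDV diagnosis, and the low CSFV titer would prompt no follow-up.

1. Ask the reference laboratory for Alfort/187 plus two genotype 2 strains, such as Diepholz and Catalonia01. A serum can differ severalfold between those two.
2. Complete the panel with BVDV-1, BVDV-2, two BDV strains including a local isolate, and the ovine pestivirus if they can get it.
3. Request parallel titrations to endpoint. Titers may reach tens of thousands, and a short dilution series hides differences.
4. For each doe, record the highest titer within each species. Do not average the genotypes.
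5. Divide the top species' titer by the second. A ratio of four or more identifies the closest panel member, provided the does agree. Smaller ratios are indeterminate.
6. Accept BDV or BVDV as probable only if it also outranks genotype 2 CSFV.
7. If genotype 2 is at least four times both BDV and BVDV, suspect a CSFV-related virus however low Alfort/187 reads. This does not prove swine fever, but the veterinary authority must exclude it, particularly with pigs on site.
8. Collect later placentas, fetuses and samples from weak kids for sequencing. A CSFV E2 blocking ELISA can add support but cannot separate the two viruses, and CSFV PCR targeting the 5′ untranslated region can cross-react.

This advice rests on limited evidence from recently infected sheep, and its specificity is unmeasured. Goats, older infections and mixed exposures may differ, so treat the typing as provisional until you have a sequence.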